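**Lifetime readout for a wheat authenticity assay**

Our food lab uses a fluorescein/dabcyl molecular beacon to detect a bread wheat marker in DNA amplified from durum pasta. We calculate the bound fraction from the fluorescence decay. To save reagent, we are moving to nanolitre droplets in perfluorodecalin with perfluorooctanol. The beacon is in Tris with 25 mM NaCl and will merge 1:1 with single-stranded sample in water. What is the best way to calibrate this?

**Best answer**

Bring both streams to 150 mM NaCl before calibrating. Your proposed merge leaves only 12.5 mM. A beacon is a labelled hairpin, and at low salt this carrier can change a hairpin's decay in a way that no cuvette salt series would reveal. You could then misjudge how much marker is present.

Prepare beacon and sample in 25 mM Tris at pH 7.5 with 150 mM NaCl and 0.2 mM MgCl2, initially using 1 µM beacon. Record free and fully hybridised beacon in droplets and in a cuvette, and compare each lifetime and amplitude. Also confirm that the readings do not depend on channel position.

That salt level comes from a single, different hairpin, so yours may need more. Keep adding NaCl in both formats until the decays coincide. If they never do, switch to a better-passivating surfactant and compare again.

Then scale each standard's amplitudes to sum to one and hold them fixed in F = (1−α)F_free + αF_bound. Fit this, convolved with the instrument response, to obtain the bound fraction α.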